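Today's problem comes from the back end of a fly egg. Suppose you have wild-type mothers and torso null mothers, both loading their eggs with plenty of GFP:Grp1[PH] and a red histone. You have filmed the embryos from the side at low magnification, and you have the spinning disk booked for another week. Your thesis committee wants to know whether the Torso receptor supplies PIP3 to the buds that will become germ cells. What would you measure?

Most of you would divide pole brightness by trunk brightness. But this sensor, strongly expressed, can stay at the poles without Torso and even spread, so your answer could come out backwards. Perhaps it binds other lipids when PIP3 runs short, although that is untested.

So stand the embryos on their posterior ends. With a 60× oil objective, take 20 µm stacks in 1 µm steps every 30 seconds. Segment each bud and nucleus in three dimensions. The eroded bud minus its nucleus is your cytoplasm. The dilated bud minus the eroded bud is your membrane, where you keep pixels above 105% of mean perinuclear cytoplasm. Divide raw membrane mean by raw cytoplasm mean, and average within each embryo.

Now, the clock matters enormously. GCL already degrades Torso in normal buds, leaving little to lose, and just 150 seconds before cycle 10 metaphase you may see no difference. Align on that metaphase, plot the preceding 300 seconds, and commit beforehand to a Mann–Whitney test across embryos at metaphase. The evidence for this timing is thin, so inspect your whole curve.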